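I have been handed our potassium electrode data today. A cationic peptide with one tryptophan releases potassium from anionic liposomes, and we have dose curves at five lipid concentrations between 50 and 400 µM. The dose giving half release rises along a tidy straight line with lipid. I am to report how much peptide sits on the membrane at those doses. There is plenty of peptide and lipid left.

I could fit P = x(L + W/K), with total peptide P, lipid L and water concentration W, for bound peptide per lipid x and partition coefficient K. But an electrode, like a dye, records irreversible efflux, which need not track binding. Even a straight line could give a K severalfold too high. That evidence is narrow, so I should test it here and apply no correction factor.

What I need is free peptide, F. I will prepare samples across our peptide and lipid concentrations, matching buffer, temperature and incubation time. I will excite at 280 nm, record emission while stirring and subtract liposome blanks.

A known peptide concentration in buffer, fitted with one log-normal band, will be my reference. Each sample gets two bands, one fixed at the reference position and width and one allowed to vary. F is the reference concentration times the sample-to-reference ratio of free-band amplitudes. Then x = (P − F)/L and K = xW/F.

I must confirm that the bound band is blue-shifted. Since K can rise and fall with either concentration, I will interpolate between samples.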